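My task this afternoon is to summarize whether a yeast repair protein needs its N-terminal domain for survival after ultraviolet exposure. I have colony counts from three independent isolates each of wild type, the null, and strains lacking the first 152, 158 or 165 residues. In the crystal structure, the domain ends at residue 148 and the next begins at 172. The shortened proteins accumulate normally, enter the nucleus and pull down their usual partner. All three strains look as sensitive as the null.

A hasty verdict of "required" would be wrong if these cuts had left part of the domain attached. A partial fold can disable the rest of a protein despite a normal blot, so a whole series of truncations can fail while a longer one works. That concern applies when the endpoints fall inside the folded region.

Here the domain stops at 148, and every cut falls between it and the next domain at 172. No piece of the first domain remains, and the second is intact. The remainder has already been tested alone at three endpoints. Partner binding also gives me some evidence that it folds. I can read the counts in the ordinary way, with no further constructs.

First, I will calculate survival for each isolate by dividing irradiated colony counts by unirradiated counts, after correcting for dilution.

Second, at each dose I will express rescue as 100 × (mutant survival − null survival)/(wild-type survival − null survival).

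Third, I will plot survival on a logarithmic axis, showing the individual isolates, so that a small advantage over the null is visible. I will note the detection limit wherever a plate has no colonies.

Fourth, I will put the endpoints on a domain diagram beside the blot, localization and binding data, so that readers can see what was removed and the condition of what was left.

Finally, if the calculations bear out the appearance of the plates, I will write that the N-terminal domain is required for this protein's contribution to ultraviolet survival under our conditions. I will not extend that to other kinds of damage. Should we later want to know which surface matters, short alanine substitutions at conserved positions in the full-length protein would be the next experiment, but today's summary can go ahead.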